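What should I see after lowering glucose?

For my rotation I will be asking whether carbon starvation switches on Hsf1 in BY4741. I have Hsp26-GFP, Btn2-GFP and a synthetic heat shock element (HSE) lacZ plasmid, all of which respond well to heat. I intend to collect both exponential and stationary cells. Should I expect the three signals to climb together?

Be ready for them to part ways. Starvation can raise both GFP fusions, slightly in exponential cells and most clearly in stationary phase, while HSE-lacZ responds poorly. The evidence for that contrast is thin and labs report different outcomes, so spend a few days finding out what your cells do.

Use three wild-type cultures per reporter. Shift exponential cells from 2% to 0.05% glucose, and shift controls to 2%. Grow them to the phase you want, then give them 3 hours in matching fresh medium. Add a second low glucose concentration and an earlier sample, since dose and timing might change the picture.

For a heat control, use 42°C for 20 minutes at A600 0.2–0.8. The heat response can vanish in stationary phase, so a failure there need not mean a broken reporter. If only heat gives a signal, look at target mRNA before reporting no detectable activation.

If only the fusions rise, follow them and don't let lacZ overrule them. Another regulator, such as Msn2, might be responsible, so try target mRNA and HSE mutations in those promoters before calling it Hsf1 activation.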